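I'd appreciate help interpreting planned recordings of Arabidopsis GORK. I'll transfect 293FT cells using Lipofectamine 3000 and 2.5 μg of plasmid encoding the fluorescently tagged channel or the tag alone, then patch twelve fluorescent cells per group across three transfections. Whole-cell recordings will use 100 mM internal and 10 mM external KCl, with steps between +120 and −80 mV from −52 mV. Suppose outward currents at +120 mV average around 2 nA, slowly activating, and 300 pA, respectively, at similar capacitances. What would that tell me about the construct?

I start by picturing what the cell goes through. It takes up lipid and DNA, makes the protein, and is then moved into the bath and dialysed with pipette solution. With 100 mM potassium inside and 10 mM outside, its potassium equilibrium potential is about −58 mV. Held at −52 mV, it passes little potassium, and GORK should be mostly closed. On stepping to +120 mV, any GORK at the surface should open slowly under a large outward driving force, which matches the supposed current.

The cell's own potassium channels feel that step too, so could I be mistaking them for GORK? These cells commonly carry a few hundred picoamps of native outward current. However, the tag-only cells have had the same transfection, selection and handling, and they put that background at 300 pA. Native channels would have to increase nearly sevenfold, specifically with the GORK construct, and produce slow activation as well. That seems unlikely, and similar capacitances exclude cell size as the explanation. The background is only about 15% of the total.

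I also wonder whether the membrane feels the voltage commanded. At 2 nA, a roughly 5 to 10 MΩ uncompensated series resistance would lose 10 to 20 mV. That matters for an accurate activation curve, but it could not create the difference between the groups.

I would conclude that the tagged construct is functional: enough of it folds, assembles and reaches the plasma membrane to give about 1.7 nA of additional, slowly activating outward current, as expected of GORK, without any other plant protein being supplied. It would be suitable for further recordings, although claiming that the tag leaves gating entirely unchanged would take a comparison with the untagged channel.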